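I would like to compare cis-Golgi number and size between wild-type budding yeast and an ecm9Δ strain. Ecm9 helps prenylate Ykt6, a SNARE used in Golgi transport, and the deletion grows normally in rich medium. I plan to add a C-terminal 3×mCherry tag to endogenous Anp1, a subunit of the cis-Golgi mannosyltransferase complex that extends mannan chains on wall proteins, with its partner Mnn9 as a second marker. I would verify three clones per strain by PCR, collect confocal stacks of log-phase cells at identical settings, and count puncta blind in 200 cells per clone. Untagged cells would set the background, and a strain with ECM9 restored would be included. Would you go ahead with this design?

Your counting scheme is sound, so the question is what a punctum will mean. The design treats tagged Anp1 as an equally faithful, harmless label in both strains. Suppose that it is not.

As I know this system, Anp1 stays in early cisternae by being continually recycled in vesicles as the Golgi matures. Those vesicles need SNAREs to fuse, and Ykt6 is among the Golgi SNAREs. If incomplete prenylation slows recycling, Anp1 could disperse or be lost to the vacuole, where mCherry tends to remain fluorescent. At identical settings, dimmer cisternae would then score as fewer and smaller, even if the organelle were unchanged. Mnn9 would probably agree, because it travels in the same complex. Restoring ECM9 would reverse the effect and appear to confirm the wrong interpretation.

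The label could also create a defect. Three copies of mCherry on the luminal end might slightly impair the complex. Wild-type cells could tolerate that, while a mutant already struggling to mannosylate its wall could become sick, with a distorted Golgi. Normal growth of the untagged deletion does not exclude this, and PCR shows only that the tag is in place. Three clones would all share the problem.

Other explanations worry me less. Blind scoring handles observer bias, untagged cells handle autofluorescence, and independent clones with a restored strain largely handle stray mutations. None of them tests the marker, however. I cannot say that it will fail, but the route from your mutation to this particular enzyme is too direct for me to assume otherwise.

I would therefore change the design before collecting the full dataset. Replace Mnn9 with an early Golgi marker outside the mannan machinery, such as the peripheral protein Grh1 tagged with monomeric GFP, and base number and size on that, including cells without tagged Anp1. Also compare tagged and untagged versions of both strains for growth, with and without calcofluor white, and discard any tag that selectively harms the deletion. Treat changes seen only with Anp1 as changes in Anp1 localization or abundance.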